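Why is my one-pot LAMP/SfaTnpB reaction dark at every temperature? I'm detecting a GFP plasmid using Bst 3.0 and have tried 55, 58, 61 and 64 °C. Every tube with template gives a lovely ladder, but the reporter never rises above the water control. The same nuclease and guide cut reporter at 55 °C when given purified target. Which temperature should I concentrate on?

Go cooler, probably to 46–48 °C. Activity alone at 55 °C doesn't guarantee activity during LAMP. Each activated nuclease cuts many reporters, so you can get strong fluorescence without any visible ladder.

Run everything together at 42, 44, 46, 48, 50, 52 and 54 °C with about 1,000 copies, judging solely by reporter signal above matched water controls. If primers and polymerase inhibit cleavage of heat-inactivated amplicon, try a third of the primers and roughly 30% less polymerase and other LAMP reagents. These numbers aren't widely validated, so confirm your choice with template dilutions.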